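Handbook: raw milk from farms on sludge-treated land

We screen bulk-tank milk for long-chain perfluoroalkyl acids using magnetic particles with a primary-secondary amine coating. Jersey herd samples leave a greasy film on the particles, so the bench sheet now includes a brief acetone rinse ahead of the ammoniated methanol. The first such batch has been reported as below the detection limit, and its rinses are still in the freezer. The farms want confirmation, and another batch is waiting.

1. Withhold the negative results and submit the stored acetone rinses. Acetone strips long-chain PFAS from Fe3O4-PSA without base, even though a weak anion-exchange cartridge would retain them through an organic wash. Repeating the ammonia fraction would probably just measure the residue again.
2. For new milk, chill the centrifuged extract at −20 °C for an hour and filter it. This removes grease before the PFAS are bound.
3. Dilute 1 mL twentyfold with water, adjust to pH 6 and vortex with 20 mg of particles for ten minutes. This pH keeps the surface positively charged.
4. Collect the particles magnetically and sonicate them for 30 seconds in 2 mL of acetone. Keep this liquid, because it is the sample.
5. Remove the particles, evaporate nearly dry under nitrogen and take up in 200 µL of methanol. Ship in fluoropolymer-free polypropylene vials to avoid contamination.
6. Verify our particles with blanks and spiked milk, since the supporting evidence is limited. Measure every fraction, adding labelled standards after elution so that losses remain visible.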